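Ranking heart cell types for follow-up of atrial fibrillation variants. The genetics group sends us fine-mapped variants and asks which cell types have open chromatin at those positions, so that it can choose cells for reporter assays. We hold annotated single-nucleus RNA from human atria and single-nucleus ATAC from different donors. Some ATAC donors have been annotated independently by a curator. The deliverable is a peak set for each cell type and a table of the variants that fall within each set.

The table depends on correct ATAC labels, because misassigned nuclei put one type's peaks into another's set. The main safeguard is to integrate first and bring in the RNA labels afterward.

1. Prepare gene counts, peak counts and prior peak–gene links. Do not binarize both matrices, since that offers no expected gain and often hurts.
2. Train GLUE without a cell-type loss. Attaching an RNA classifier seems helpful because it tightens RNA clusters, but it seldom improves transfer and tends to reduce GLUE's accuracy even on shared types. It can also make ATAC-only types harder to flag. If good paired atrial data exist, consider Bridge or paired GLUE, but expect no advantage at around a thousand ATAC features per cell or fewer.
3. Fit a 30-nearest-neighbor classifier on the RNA coordinates and apply it to the ATAC coordinates. Save the vote fractions so that ambiguous calls can be reviewed.
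4. On the curated ATAC nuclei, calculate each shared type's recall and take the mean. This balanced accuracy gives rare types equal weight.
5. If supervision is proposed, use total loss = original loss + λ × RNA cross-entropy, with λ = 0 as the control. Match seeds and readout, tune and evaluate on separate donors, and require a gain larger than run-to-run variation. Some methods, such as scDML, do benefit, and little is known about other supervision schemes.
6. If accuracy is poor, rerun the curated subset with modality-specific types removed, then with proportions matched too. These are diagnostics for composition problems. Also correlate each type's expression with its ATAC gene activity over 2,000 variable genes, because weak agreement tends to accompany low recall.
7. Pool fragments by assigned type, call peaks and intersect them with the variants. Report nucleus counts and recall alongside each type, so that a missing peak in a poorly recovered population is not read as closed chromatin.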